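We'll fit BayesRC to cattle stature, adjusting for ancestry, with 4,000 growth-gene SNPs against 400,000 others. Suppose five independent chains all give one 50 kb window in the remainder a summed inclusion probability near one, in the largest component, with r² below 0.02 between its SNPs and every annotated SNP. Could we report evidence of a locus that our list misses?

**Best answer:** Most people would ask about convergence first, but agreement among five independent chains is the usual check for that.

The less obvious issue is that a small category is competing with an enormous one, which can absorb its signal. That happens when effects are too faint to locate and correlated substitutes are available. In BayesRC it can put hundreds or thousands of tiny effects outside a complete annotation, so such counts need calibrating by simulation on your own genotypes.

Your claim, however, concerns a large, firmly located effect in a window with almost no linkage disequilibrium with the list. Those SNPs are in no position to stand in for an annotated variant.

So yes, read it in the ordinary way. Report the window as evidence of a missed locus, giving its summed inclusion probability, effect size and r² with the annotation, and proceed to fine-mapping.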